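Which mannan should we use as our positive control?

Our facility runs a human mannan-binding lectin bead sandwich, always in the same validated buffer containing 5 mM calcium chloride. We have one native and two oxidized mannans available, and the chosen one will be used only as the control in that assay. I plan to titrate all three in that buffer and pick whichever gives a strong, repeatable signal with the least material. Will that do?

Your control will only ever be used in the buffer in which you are testing it, and that makes your plan sound.

Calcium becomes a concern when someone wants to say more generally how carboxylation affects recognition. In this kind of sandwich, oxidized mannan gives less signal than native mannan, and the difference becomes smaller, though it persists, at 30 or 100 mM calcium chloride. Such a claim needs a calcium series. Your choice does not, because performance in a buffer you will never use cannot change which reagent works best for you. It also makes no difference that the explanation for the effect is unsettled.

Prepare replicate dilutions of the three candidates in the validated buffer, subtract the blanks, and compare them below the plateau, where differences are visible. Expect native mannan to give the most signal per unit mass. Note the buffer alongside the ranking, and adopt the candidate that gives a reliable signal with the least material.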